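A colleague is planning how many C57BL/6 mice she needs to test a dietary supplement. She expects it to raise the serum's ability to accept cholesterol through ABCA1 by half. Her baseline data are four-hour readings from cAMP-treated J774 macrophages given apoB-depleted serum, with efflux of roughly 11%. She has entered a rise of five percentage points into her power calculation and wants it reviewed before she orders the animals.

The effect size is probably about ten times too large. With apoB-depleted mouse serum, expect ABCA1 to supply only about 1 percentage point, within a range of 0-2, of a 10-12% total. Reading the total as ABCA1 activity is a habit from human serum, where that route contributes substantially. Raising one point by half adds just 0.5 points. Since sample size scales roughly with the inverse square of the effect, her experiment would be badly underpowered.

That expectation comes from one laboratory, so she should base the order on her own pilot.

1. Precipitate apoB lipoproteins from several animals' sera with 0.4 volumes of 20% PEG 8000. Use each supernatant at 2.8%, equivalent to 2% serum.
2. Incubate labelled cells with and without 0.3 mM cpt-cAMP for 16-18 hours. Apply every serum to both sets for four hours, at least in triplicate.
3. Include lipid-free apoA-I, whose efflux should rise severalfold with cAMP. Mouse serum may barely respond even when induction works.
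4. Calculate efflux as 100 × medium counts / (medium + cell counts), and subtract each condition's serum-free blank.
5. Subtract untreated from treated efflux for each mouse. Report this ABCA1 proxy beside both totals, keeping negative values in the average.
6. Estimate its standard error as sqrt(s1²/n1 + s2²/n2), using the two standard deviations and well counts. Triplicates with standard deviations of 0.5 give about 0.4 points, so extra wells may be worthwhile.
7. Find the standard deviation, S, of the differences across mice. For 80% power at a two-sided 5% level, allow roughly 16 × S²/d² animals per group, where d is the expected change.

Until the pilot says otherwise, she should set d near 0.5 points. The final comparison must also use the differences, with mice as the replicates.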